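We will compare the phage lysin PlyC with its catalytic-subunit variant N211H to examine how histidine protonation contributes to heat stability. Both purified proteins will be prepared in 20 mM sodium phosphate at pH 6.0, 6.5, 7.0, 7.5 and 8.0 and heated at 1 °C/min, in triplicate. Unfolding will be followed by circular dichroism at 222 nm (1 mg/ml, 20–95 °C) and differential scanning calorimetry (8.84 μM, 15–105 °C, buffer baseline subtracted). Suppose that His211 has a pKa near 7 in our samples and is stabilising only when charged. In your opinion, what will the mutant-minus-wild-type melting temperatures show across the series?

The obvious expectation is that the mutant's advantage will follow the charge on His211. With a pKa near 7, the residue is roughly 90%, 75%, 50%, 25% and 10% protonated at pH 6.0, 6.5, 7.0, 7.5 and 8.0, so its stabilising contribution should fade as pH rises.

That reading could be undone if changing the pH altered the fold before heating began. However, pH 6–8 is a mild range for a lysin that works near neutrality, well away from usual acid or alkaline unfolding. Other groups will titrate and may shift both melting temperatures, but the proteins share those groups, and subtracting wild type at each pH largely removes their effect. To mislead you, a structural change would have to affect one protein selectively and be unrelated to protonation of the only residue that distinguishes them. Nothing here suggests that, and the starting ellipticity at 222 nm would reveal any substantial loss of helix.

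The expectation therefore holds. For the catalytic subunit's unfolding transition, the mutant-minus-wild-type difference should be most positive at pH 6.0, fall most steeply around pH 7, and approach zero by pH 8.0, ending slightly negative if neutral histidine fits less well than asparagine. The pKa alone does not give the size in degrees, but circular dichroism and calorimetry should show the same downward trend.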